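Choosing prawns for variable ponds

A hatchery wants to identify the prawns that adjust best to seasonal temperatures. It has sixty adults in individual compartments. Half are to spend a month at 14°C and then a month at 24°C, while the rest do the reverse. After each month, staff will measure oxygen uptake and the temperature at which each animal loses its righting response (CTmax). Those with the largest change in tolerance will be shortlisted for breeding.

This schedule risks shortlisting prawns for having started in the cold. The effects of warm housing and heat testing can outlast a month of cooling, keeping CTmax high and metabolism low, while cold exposure seems to leave no matching trace. Animals that start warm then appear less flexible in tolerance and more flexible in metabolism. Pooling equal groups leaves half of that error in place.

The evidence comes from a single fish species, time effects remain possible, and the remedies are reasoned rather than tested. The design should therefore check whether prawns behave this way.

Because ranking is the goal, start every prawn cold and follow with about four warm weeks. Retest controls held at constant temperature to detect effects of time and repeated trials.

If both sequences must run, extend the cold stay that follows warmth to six to eight weeks. Confirm a plateau in spare animals with the same history, using new individuals on each date. Always record oxygen uptake before CTmax, and minimize warm heat trials ahead of cold measurements. Excusing some warm starters from the warm trial separates heat hardening from slow acclimation.

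For two sequences, fit `trait ~ temperature * order + log(mass) + sex + (1 | prawn)`, logging metabolic rate and including tank effects where replicated. Omit period, which duplicates the interaction, and fit individual slopes only with replicate measurements. Contrast the orders at each temperature with confidence intervals. If they differ only in the cold, take the mean temperature effect from the first period.

Score CTmax as warm minus cold and mass-corrected metabolism as log2(warm/cold). Rank within sequences, checking that conclusions hold in both.

Finally, model the two temperatures' variances separately if they differ. Even independent readings give R² = Var(cold)/[Var(cold) + Var(warm)] between the change and the cold value, so that correlation cannot establish a trade-off.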